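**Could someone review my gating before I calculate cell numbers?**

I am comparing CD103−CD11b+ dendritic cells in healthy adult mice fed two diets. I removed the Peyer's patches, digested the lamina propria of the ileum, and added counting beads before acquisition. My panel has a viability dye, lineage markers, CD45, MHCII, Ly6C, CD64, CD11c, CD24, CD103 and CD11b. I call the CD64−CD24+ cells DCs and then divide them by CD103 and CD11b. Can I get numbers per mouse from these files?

**Best answer**

Yes, your files have what you need.

The situation in which this gate misleads is the mouse colon. There, about 30% of it is CD14+, a mixture of CD26+ DCs and CD26− atypical macrophages. Those macrophages lack CD64, so CD64 exclusion keeps them, while excluding CD14 throws away real DCs. Colon samples therefore need CD14 and CD26 plotted together.

You digested ileum from healthy adults. Both CD14+ populations are essentially absent from the small intestine at steady state, so the standard approach is adequate:

1. Check that acquisition was stable over time, and gate the counting beads separately.
2. Remove debris and doublets, and select live CD45+ cells.
3. Keep the lineage-negative MHCII+ cells.
4. Exclude cells expressing Ly6C or CD64 to remove monocytes and macrophages.
5. Select CD11c+CD24+ cells, using fluorescence-minus-one controls for any unclear boundary.
6. Plot CD103 against CD11b and gate the CD103−CD11b+ population. Keep it distinct from the CD103+CD11b+ cells, which are plentiful in this tissue.
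7. Calculate DCs in the tube as gated events × (beads added ÷ bead events acquired).
8. Divide by the fraction of the digest that went into that tube to obtain recovered DCs per ileal sample.
9. Compare the diets with each mouse as one replicate, showing the individual values.

Use the same gating rules for both groups, and check that the segments and digestion conditions matched. If the diets changed the length of the gut, give numbers per centimeter as well. Describe the result as recovered cells, since no digestion releases every cell in the tissue.

You can report these as CD103−CD11b+ DCs. There is no reason to subtract a macrophage fraction or to stain more mice with a larger panel.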